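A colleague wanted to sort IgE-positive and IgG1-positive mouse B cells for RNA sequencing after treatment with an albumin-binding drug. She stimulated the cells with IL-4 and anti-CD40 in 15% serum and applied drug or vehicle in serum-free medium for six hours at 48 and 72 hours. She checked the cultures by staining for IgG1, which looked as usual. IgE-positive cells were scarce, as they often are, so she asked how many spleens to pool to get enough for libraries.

Scaling up is premature, because the dosing procedure probably costs her some of the cells she wants. Glucocorticoids in serum promote switching to IgE, and two six-hour interruptions are enough to reduce it. IgG1 is almost unaffected, so her quality check could not have revealed the problem.

She should supply corticosterone during both treatments, beginning at 100 ng/mL and keeping the stimuli present. Unlike serum or B-27, it contributes no albumin. To set the dose, she should divide each spleen's cells among constant serum, treatment medium alone, and treatment medium with graded steroid, all washed alike and given equal solvent. The IgE gained by adding steroid, divided by the IgE lost by removing serum, should come out close to one. The number of spleens is then the required cell count divided by the sorted IgE yield per spleen in her lowest-yielding supplemented group.

Drug and vehicle cultures must get identical steroid, since glucocorticoids alter transcription. Dexamethasone, for example, can favor plasmablast-like expression. Sequencing a constant-serum sample would show whether restoring the IgE frequency also preserves the usual expression profile.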